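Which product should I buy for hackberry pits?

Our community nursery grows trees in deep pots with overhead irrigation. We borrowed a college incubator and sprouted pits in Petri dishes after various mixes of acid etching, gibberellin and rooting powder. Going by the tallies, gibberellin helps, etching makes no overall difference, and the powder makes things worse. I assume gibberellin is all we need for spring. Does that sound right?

You cannot tell until you try it in your pots. With stony seed, steps that seem pointless or damaging in dishes can belong to the best treatment in soil. One untested explanation is that drainage strips hormone from unetched pits while also discouraging mold on the powder.

Sow roughly 70 pits apiece as untreated controls, with each step alone, with etching plus gibberellin, and with everything (etch, soak, then dust). Water as you always do, allow at least two months, and let the surviving seedlings per pit decide your shopping list.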